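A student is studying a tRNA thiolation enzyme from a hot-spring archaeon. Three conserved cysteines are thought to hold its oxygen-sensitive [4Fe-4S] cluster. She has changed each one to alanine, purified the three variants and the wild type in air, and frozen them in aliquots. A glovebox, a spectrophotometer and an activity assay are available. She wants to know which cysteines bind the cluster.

**1. Most people would first reconstitute everything and look for inactive variants. Why can that mislead?**

Excess iron and sulfide can probably refill a weakened site. A variant missing a true ligand may then show almost normal absorbance and about two-thirds of normal activity, so the residue gets wrongly dismissed.

**2. Which measurement should come first?**

She should scan untreated aliquots with matched air exposure and divide each variant's A410/A280 by the wild type's. This estimates relative occupancy while the defect is clearest. She should then reconstitute all proteins identically, desalt, and rescan at matched concentrations. A low value that recovers suggests poor cluster retention.

**3. What else does the assignment require?**

She needs all three double variants and the triple, checked for folding and assayed at equal protein amounts. Progressive loss supports the assignment, and the reconstituted triple is her candidate cluster-free control. Iron and sulfide analysis and EPR should confirm the cluster type. Evidence for this tolerance comes from few proteins, so the series must show whether hers shares it.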